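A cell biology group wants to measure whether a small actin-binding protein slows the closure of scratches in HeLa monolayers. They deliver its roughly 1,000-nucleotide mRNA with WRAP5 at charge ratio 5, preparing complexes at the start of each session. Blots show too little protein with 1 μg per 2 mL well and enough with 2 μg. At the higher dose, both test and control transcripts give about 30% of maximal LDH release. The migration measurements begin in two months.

**Question 1. What should the group change before measuring migration, and why?**

They should try particles that have been stored, fully assembled, for about a month at 4 °C. Injured cells may detach or move poorly, obscuring the protein's effect even with a matched control. Lowering the dose would be simplest, but it gives too little protein here. Mixing anew for each session assumes that storage can only do harm, whereas WRAP5 particles aged for 30–90 days can cause much less leakage and still express well. A gradual loss of free peptide is a plausible but untested explanation.

**Question 2. How should they prepare and use the particles?**

The peptide required, in nanomoles, is 3 × micrograms of mRNA × charge ratio ÷ positive charges per peptide. For 20 μg of RNA and WRAP5, with its five charges, this is 60 nmol. They dilute the two to equal volumes in 5% glucose and pipette the RNA into the peptide. Following a 30-minute incubation and five minutes of sonication, the mixture begins its month in the refrigerator. The control transcript follows the same schedule, and some peptide and frozen RNA are kept apart.

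On the day of use, they check by dynamic light scattering for diameters of 50–90 nm and polydispersity of about 0.4 or lower, sonicating for five minutes if the sample is heterogeneous. Cells receive the particles for four hours without serum, since serum during uptake almost eliminates expression. Serum is then added to 10%.

**Question 3. What would justify starting the scratch assays?**

They need their own confirmation, because support comes from only one peptide, cell line and reporter. Aged and newly assembled particles should share a plate and a blot, with LDH and protein measured at 24 hours. Percent toxicity equals 100 × (treated − untreated) ÷ (fully lysed − untreated). Lower toxicity, ideally well under 20%, together with sufficient protein justifies using the aged batch. If both readings collapse, material has probably been lost.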